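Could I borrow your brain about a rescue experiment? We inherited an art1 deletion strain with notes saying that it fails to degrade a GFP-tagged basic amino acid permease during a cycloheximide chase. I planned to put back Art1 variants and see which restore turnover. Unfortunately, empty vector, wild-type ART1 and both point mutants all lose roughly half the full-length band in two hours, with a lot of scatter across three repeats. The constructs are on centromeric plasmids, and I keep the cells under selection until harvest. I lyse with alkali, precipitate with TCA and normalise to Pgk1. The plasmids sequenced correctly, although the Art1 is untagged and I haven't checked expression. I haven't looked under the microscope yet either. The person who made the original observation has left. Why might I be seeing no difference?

Your empty-vector cells aren't showing the original defect, so there is nothing to rescue yet, and Art1 expression can wait. I'd consider these causes:

- The trigger may not match the permease, which is my best bet. In Σ1278b on ammonium without Can1 substrates, cycloheximide removes Can1 through Bul1/2, because its Art1 site stays hidden until transport exposes it. Arginine, or possibly lysine or histidine, in the original medium could explain the notes, so compare recipes and try 5 mM arginine as the trigger. For Lyp1, cycloheximide acts through Art2 (Ecm21), so grow without lysine and add it back to trigger the Art1 route.
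- Variable extraction may mimic degradation, especially given your scatter. Permeases aggregate when boiled and redissolve poorly after TCA, which soluble Pgk1 won't reveal. Neutralise the pellet, dissolve in SDS buffer with 8 M urea at 37°C, and check whether free GFP rises as the full-length band falls.
- Growth conditions may bypass Art1. Dense or nutrient-limited cultures use other degradation routes, so start at an OD600 near 0.5 in fresh ammonium medium. On proline, cycloheximide appears to remove Can1 without Art1 or Bul1/2.
- The strain may be wrong or mixed. Restreak it and confirm by PCR that ART1 is absent.

The quickest test is to image the parent, empty-vector and ART1 strains at 0, 60 and 120 minutes in 50 µg/ml cycloheximide. A persistent rim with empty vector alone means the rescue works and the blot is misleading you. If that rim clears too, check the trigger, growth and genotype, and remake the deletion if necessary. Return to the point mutants once the controls separate.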